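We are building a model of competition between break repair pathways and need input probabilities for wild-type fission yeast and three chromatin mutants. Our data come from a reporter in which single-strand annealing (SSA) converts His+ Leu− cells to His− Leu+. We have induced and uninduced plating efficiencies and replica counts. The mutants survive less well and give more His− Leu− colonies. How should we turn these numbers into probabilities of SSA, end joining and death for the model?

The model needs repair outcomes, so first work out how those outcomes become plate counts. Set background aside for the moment, and let a cell survive by SSA with probability a. Let q be the chance that its colony then grows on the leucine-free replica. Let e be the probability of surviving by another route that leaves neither marker working. For M viable cells plated, the expected counts are

His− Leu+: L = Maq

His− Leu−: D = Ma(1 − q) + Me.

Lowering q moves colonies from L to D exactly as a real change of pathway would. Fitting D as end joining silently fixes q at 1, and the model may then fit a switch that never occurred. In chromatin mutants, the first term can account for essentially all of D. This rests on sparse evidence from one reporter, so each strain needs its own measurement.

The missing quantity is f, the fraction of D carrying the SSA product. Since fD = Ma(1 − q), it follows that a = (L + fD)/M.

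1. Before fitting, pick at least 10–20 double negatives per strain from nonselective plates. Sequence the reporter junction with parental and Leu+ controls.
2. Count restored LEU2 with the intervening DNA deleted toward f. Assign end joining only from a sequenced junction, and keep PCR failures unresolved.
3. Calculate a, estimating M from uninduced plating and correcting for recombinants already present without induction. Divide by total survivors instead of M if you need the SSA share among survivors.
4. Carry the binomial interval for f through the model. Base the end-joining parameter on confirmed junctions, sequencing more if it is small but influential. Estimate failure to survive as 1 − survivors/M.
5. Obtain any rates from DNA time courses. Use qPCR across the break, relative to an uncut locus, for cutting. Use qPCR across rebuilt LEU2, relative to each strain's 24-hour value, for product. Fit them together so that slow cutting is not absorbed into the repair rate.

If the mutants show normal junctions, late product and reduced survival, model their SSA as delayed or inefficient. Those findings give no reason to raise the end-joining rate.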